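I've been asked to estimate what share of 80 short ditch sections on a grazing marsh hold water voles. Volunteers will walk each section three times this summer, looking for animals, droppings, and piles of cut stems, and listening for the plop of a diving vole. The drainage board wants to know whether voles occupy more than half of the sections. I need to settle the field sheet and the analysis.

My first thought is to pool everything in a standard occupancy model. That allows for missed voles, but it treats a single plop as proof of presence. In American pikas, giving each sign its own true and false detection rates cuts estimated initial occupancy by roughly a quarter. I can't carry that figure over to voles, but I can cheaply find out whether my answer depends on doubtful evidence.

First, the sheet needs a yes or no for each sign, section, and visit, with old sign left out.

Second, I'll grade each observation as ambiguous or unambiguous. A clear view of a water vole within the section is unambiguous, whereas a brown shape in the reeds could be a rat, so one sign type can supply both grades. Plops, cut stems alone, and droppings of doubtful age or origin will be ambiguous.

Third, I'll fit the standard model to all the records, count the sections with only ambiguous evidence all summer, and refit with those records set to zero. If both fits support the same answer about the halfway mark, I'll keep the standard model.

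Fourth, if the answer changes, I'll put cameras on a sample of those sections. That must happen within the same season, so the refit can't wait until winter. Some confirmed sections will get cameras too, because blank footage means little unless the same setup finds known residents.

The footage will then decide the model. If the cameras find the known residents but many ambiguous sections prove empty, I'll try a model with false positives, fixing their rate at zero for unambiguous observations. If most ambiguous sections are in use, I'll keep their records and try a model in which detection varies among sections.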